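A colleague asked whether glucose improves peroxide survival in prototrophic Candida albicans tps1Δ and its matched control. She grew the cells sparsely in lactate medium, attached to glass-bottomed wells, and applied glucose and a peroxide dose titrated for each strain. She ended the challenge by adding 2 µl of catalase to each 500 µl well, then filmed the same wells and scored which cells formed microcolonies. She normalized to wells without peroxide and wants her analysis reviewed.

Her analysis is appropriate. Survival figures for this mutant become doubtful when cells are transferred into a buffer such as PBS, which can kill them, apparently by hypoosmotic shock. If stress or pretreatment alters the fraction lost, an untreated control cannot be relied on to cancel it.

Here, however, the cells stayed in their medium from growth through scoring. The catalase added less than one percent to the volume, so there was no meaningful osmotic drop. She has no diluent to validate and no reason to add sorbitol.

She should go ahead by dividing the number of cells that founded microcolonies by the number originally tracked in each well. Each peroxide value is then divided by its matching peroxide-free value, as she has done. Within each strain, she should compare glucose with no glucose at the same dose and report the variation among independent cultures. Higher normalized survival with glucose can be read as protection, and lower survival as sensitization, at the dose stated for that strain.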